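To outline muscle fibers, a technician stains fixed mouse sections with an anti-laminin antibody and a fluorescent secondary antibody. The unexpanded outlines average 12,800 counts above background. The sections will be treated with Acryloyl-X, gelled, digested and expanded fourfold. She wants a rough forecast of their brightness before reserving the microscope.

Retaining a fraction R of the dye in E³ times the volume scales mean intensity by R/E³. R can be very low for lysine-poor wheat germ agglutinin, which anchors badly and calls for a biotinylated version captured by acrylamide-modified streptavidin. These outlines, however, come from antibodies, which have ample lysines for Acryloyl-X. Proceed as usual with R near 0.5, giving 12,800 × 0.5/64, or roughly 100 counts, as a volume-averaged forecast at matched settings. Retention results vary between labs, so confirm the exposure on the first expanded gel.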